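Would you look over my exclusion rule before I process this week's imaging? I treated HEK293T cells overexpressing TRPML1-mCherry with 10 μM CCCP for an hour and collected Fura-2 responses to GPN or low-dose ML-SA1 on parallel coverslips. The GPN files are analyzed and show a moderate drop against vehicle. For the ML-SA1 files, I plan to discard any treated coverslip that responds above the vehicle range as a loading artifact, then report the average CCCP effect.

That average could point the wrong way, because you would be deleting the expected response. Prolonged ROS exposure makes TRPML1 open more readily. Lysosomes consequently lose some calcium, yet ML-SA1 can release the rest quickly enough to give a taller peak, overexpression included.

Judge loading from pre-stimulus fluorescence, using identical criteria for both groups. Then calculate treated-to-vehicle ratios of peak minus baseline for each probe. If ML-SA1 exceeds one while GPN stays under it, report that the pair suggests persistent channel activity with partial depletion.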